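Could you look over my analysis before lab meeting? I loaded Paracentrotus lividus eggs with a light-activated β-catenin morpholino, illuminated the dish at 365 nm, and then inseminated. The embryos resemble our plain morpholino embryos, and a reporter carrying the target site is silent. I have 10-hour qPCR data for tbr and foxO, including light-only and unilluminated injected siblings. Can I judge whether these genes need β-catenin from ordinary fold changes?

A rushed conclusion from a β-catenin knockdown can label a dependent skeletogenic gene independent. That happens when the block starts after fertilization. About 20 minutes of translation in P. lividus supplies enough protein for roughly normal skeletogenic transcript levels, and the morpholino leaves that protein alone, even though the embryos become animalized.

You illuminated before inseminating, so your embryos had no such interval. The silent reporter and the match to the plain morpholino also indicate that the release worked. Go ahead with ordinary fold changes.

For each sample, subtract the reference gene's Ct from the target's Ct. Subtract the corresponding value for light-only siblings to obtain ΔΔCt, and calculate 2^(−ΔΔCt), provided your primers amplify with close to full efficiency. Treat the unilluminated injected group the same way to check for effects of injection or leakage, and plot each biological replicate.

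A consistent drop of more than twofold, confined to the activated morpholino group, supports a requirement for β-catenin. You can present that analysis using the samples you already have.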